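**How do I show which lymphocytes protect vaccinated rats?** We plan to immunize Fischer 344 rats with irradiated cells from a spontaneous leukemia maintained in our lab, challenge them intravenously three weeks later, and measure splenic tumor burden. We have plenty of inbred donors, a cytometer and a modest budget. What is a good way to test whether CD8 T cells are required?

**Best answer:** Most people would inject anti-CD8, letting one marker decide what gets destroyed. But an identifier is only known to be exclusive among the things it has been checked against. Microbiologists meet this when they recognize an inoculated staphylococcus by seven genes: bacteria already living in the mice can match, making failed colonization look successful.

Your leukemia could be the unexamined match. If anti-CD8 hits it, burden may stay low despite lost immunity, and you would dismiss cells that matter. That is only a suspicion for your line, but lineage is no guarantee. The mouse myeloma MOPC315 reportedly expresses CD4, and anti-CD4 can slow it, probably for that reason.

Before choosing, stain both your inoculum and leukemia recovered from untreated rats with the clone you would inject. Gate out host lymphocytes and use normal splenocytes as a positive control. If both are negative, deplete, but add a group depleted of natural killer cells, because in rats most of these also carry CD8α and will be removed too. Otherwise, give naive rats negatively selected immune T cells, with or without the CD8 fraction, and challenge them without injecting antibody.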